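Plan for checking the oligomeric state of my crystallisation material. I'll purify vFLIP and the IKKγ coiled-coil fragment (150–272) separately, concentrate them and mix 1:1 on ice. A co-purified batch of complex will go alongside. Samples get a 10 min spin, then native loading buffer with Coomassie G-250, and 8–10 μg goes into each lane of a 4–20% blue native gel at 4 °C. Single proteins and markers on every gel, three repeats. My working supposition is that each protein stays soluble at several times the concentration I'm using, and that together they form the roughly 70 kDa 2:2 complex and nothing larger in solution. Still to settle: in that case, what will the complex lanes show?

I'll follow the proteins from the tube into the gel, taking the supposition as true. They are first concentrated separately, which is where I would worry most about vFLIP without its partner. But both remain soluble at several times this concentration, so they should meet on ice in a fit state to assemble, and the spin should remove very little.

Next they encounter Coomassie and are compressed into a band as they enter the gel. Could that create slow-running aggregates absent from the solution? The local concentration does rise, but the bound dye makes the proteins negatively charged and mutually repulsive, and they remain cold. A load of 8–10 μg is generous but ordinary. A convincing ladder would need a substantial fraction to aggregate despite that repulsion and the solubility margin, so I expect some band broadening at most.

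The dye could instead pull the complex apart, as it does with some fragile assemblies. Here, though, two vFLIP molecules occupy defined sites on an IKKγ dimer, and the complex survives co-purification. With no added detergent described, extensive dissociation seems unlikely.

Finally, the complex is sieved by the gradient. About 120 residues of coiled coil make a rod roughly 18 nm long, so it may run more slowly than a globular marker of the same mass. That would shift the band without creating additional species.

I therefore expect one dominant 2:2 complex band at the same position in the mixed and co-purified lanes, distinct from the single proteins, with no substantial ladder or material stuck in the wells. It may well run above the nominal 70 kDa position, which I would not interpret as a larger oligomer. The mixed sample may also show a faint free-protein band if the molar ratio is slightly off.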